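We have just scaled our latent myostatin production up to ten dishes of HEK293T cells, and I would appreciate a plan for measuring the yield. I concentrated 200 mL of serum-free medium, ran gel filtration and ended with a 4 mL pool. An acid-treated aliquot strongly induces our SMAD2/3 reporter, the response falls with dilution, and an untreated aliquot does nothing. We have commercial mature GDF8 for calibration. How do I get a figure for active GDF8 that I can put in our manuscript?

Base the figure on how much activity disappears with GASP1, a selective antagonist of GDF8 and GDF11. Your pool still contains host proteins, and the reporter also detects TGFβ and activins. A host factor unmasked by acid would behave exactly as you describe, and calibration alone would count it as myostatin. Most of your signal may well be genuine, but this background is little studied and its source is unsettled, so measure it in your own pool.

Start by transfecting ten dishes with empty vector. Process 200 mL of their medium the same way, taking the same fractions to a final 4 mL. This is your mock.

On assay day, set aside untreated aliquots. Incubate pool, mock and column buffer at pH 2.5 for one hour and neutralize them. Plate everything at several dilutions below saturation, both alone and with 100 nM GASP1. Include the GDF8 curve, and show that GASP1 eliminates the response to a comparable dose of standard. Avoid substituting follistatin or a receptor kinase inhibitor, as both are less selective.

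Use the curve to obtain concentration A without GASP1 and concentration B with it, then calculate (A − B) × dilution factor. Subtracting raw luminescence would mislead you because the response is nonlinear. The calculation treats activities as additive, so require consistent values across dilutions and recovery of standard added to activated mock.

Next, see whether B is close to the activated mock at the same dilution. If the mock signals and the buffer does not, the background comes from the medium. If B makes up most of A, add a purification step and repeat.

Last, apply untreated complex to reporter cells transfected the previous day with TLL2, a tolloid protease that activates it. Run mock, GASP1 and cells lacking TLL2 alongside. Look for signal that requires TLL2 and is blocked by GASP1, without expecting it to equal the acid value.

In the manuscript, call the result GASP1-sensitive activity in mature GDF8 equivalents. Active ligand can remain on its prodomain, so do not describe it as mass released.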